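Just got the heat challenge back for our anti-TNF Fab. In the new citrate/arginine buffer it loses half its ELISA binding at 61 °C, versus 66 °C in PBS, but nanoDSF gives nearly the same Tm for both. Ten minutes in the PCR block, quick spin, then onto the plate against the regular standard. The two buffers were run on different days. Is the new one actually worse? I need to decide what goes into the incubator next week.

Possibly, but different days leave it unproven, so I'd put both buffers in the incubator. Similar Tm values don't rule out a real difference, because binding loss also reflects aggregation and refolding.

Before then:

1. Repeat both together in triplicate, from 56 to 71 °C, matching Fab lot, concentration, block and cooling.
2. Dilute equally into assay buffer and normalize each to its own unheated control, since citrate/arginine could affect the ELISA. Spike unheated Fab into each buffer to check.
3. Check the pH, and compare soluble protein after spinning. Greater loss in citrate/arginine points to precipitation.

If the gap persists and you only have room for one, take PBS. Otherwise, let SEC and binding after two and four weeks at 40 °C decide, since brief heating predicts storage imperfectly.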